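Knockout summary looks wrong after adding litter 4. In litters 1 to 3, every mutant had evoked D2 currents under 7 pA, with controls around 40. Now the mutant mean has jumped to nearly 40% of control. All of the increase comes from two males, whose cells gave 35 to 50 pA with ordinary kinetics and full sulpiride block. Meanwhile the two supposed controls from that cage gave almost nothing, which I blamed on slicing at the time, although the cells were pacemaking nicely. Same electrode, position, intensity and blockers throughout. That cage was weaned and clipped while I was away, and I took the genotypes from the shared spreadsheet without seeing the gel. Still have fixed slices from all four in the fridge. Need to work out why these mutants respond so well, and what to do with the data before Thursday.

My best bet is that those two males are controls and the two "controls" are the mutants. Two normal responders and two healthy nonresponders in one cage look like a reciprocal mix-up in clipping, tube order or spreadsheet entry. Incomplete knockout wouldn't explain the silent controls, and good pacemaking argues against bad slicing.

I need genotypes from the tissue I actually recorded, so the plan is as follows.

- Today I'll compare the original gel, clipping record, cage card and spreadsheet with my recording notes. That may expose the error, although a matching gel won't exclude swapped tubes or misread ear marks.
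- I'll also start extracting DNA from part of a fixed slice from each mouse, using a clean blade for each. After washing in PBS, I'll use an FFPE kit or overnight proteinase K at 56 °C, followed by an hour at 90 °C and cleanup.
- Someone else should score the PCR blind, alongside known mutant, control and water samples. Fixed DNA amplifies best with products under about 250 bp. If the line is conditional, I need both the Cre and floxed allele reactions.
- If PCR fails, I'll stain the remaining slices for the deleted protein or a reporter, provided there's a validated antibody. Leftover clips are weaker evidence because they could carry the same labeling error.

If the swap is confirmed, I'll relabel all four, document the correction and recheck the rest of litter 4. Any cells I dropped as bad slices go back in if they meet the usual criteria. If the responders really are mutants, they stay in, and I'll check whether the deletion occurred in their midbrain.

I won't reassign anyone from the currents alone, since that would be circular. If there's no answer by Thursday, I'll show litters 1 to 3 as the main summary and plot litter 4 separately by animal, with all four from that cage marked as awaiting genotype confirmation.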